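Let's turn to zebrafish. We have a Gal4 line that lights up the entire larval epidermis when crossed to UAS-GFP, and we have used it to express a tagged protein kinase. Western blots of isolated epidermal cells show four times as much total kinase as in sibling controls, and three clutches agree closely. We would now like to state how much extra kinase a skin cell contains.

You probably want to say fourfold. But the blot would look identical if one cell in five had sixteen times the normal amount and the others had no extra at all. More clutches cannot separate those possibilities, because every lysate is an average. The green skin cannot either. It tells you where Gal4 works, and cells may make or destroy the kinase quite differently from GFP.

So stain for the kinase in expressing larvae and controls, at the age you blotted. Find the cells with DAPI, so that dark ones count, and measure each. If they all brighten together, keep your fourfold. If only some do, set a cutoff from the controls and count the fraction above it, f, in each larva.

For a blot ratio B, those cells average 1 + (B − 1)/f times baseline, provided that the others are unchanged and that cell sizes and starting levels are similar. Report that number together with f.

The evidence for such patchiness is narrow and doesn't tell us how likely it is in fish. Your own stain will settle it for this line.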